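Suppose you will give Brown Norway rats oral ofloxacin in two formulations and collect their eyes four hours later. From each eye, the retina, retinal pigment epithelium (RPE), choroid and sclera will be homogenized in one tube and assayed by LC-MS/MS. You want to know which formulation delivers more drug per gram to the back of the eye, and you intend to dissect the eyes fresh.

1. All the posterior layers share one tube. What follows from that?

Pigment moving between layers cannot change their combined concentration.

2. When would stray pigment matter?

It matters when retina is assayed separately, because adhering RPE-choroid inflates values for melanin-binding drugs. Fixing the eye for 90 minutes in 10% formalin then gives nearly clean retina.

3. How should these eyes be prepared?

There are no layers to separate, and fixation can lower measured concentrations. Dissect them fresh and compare the formulations as planned.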